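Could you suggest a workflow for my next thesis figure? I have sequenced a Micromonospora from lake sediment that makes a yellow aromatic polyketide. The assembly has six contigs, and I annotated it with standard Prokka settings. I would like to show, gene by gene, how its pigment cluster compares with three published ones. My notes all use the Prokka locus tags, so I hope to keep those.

The natural first move is to hand antiSMASH your Prokka file, tags included, but that can cost you a gene. Prokka predicts RNAs first and drops coding sequences that overlap them. One questionable antisense tRNA is enough, and antiSMASH will not call genes afresh on an annotated record. I would proceed this way.

Start from the bare contigs, which is the choice that matters most:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir lake_results contigs.fasta`

Next, put the DNA of the three published clusters through the same command, using separate output directories and keeping their curated gene names. Pair up genes by protein similarity and order. You can then copy your locus tags across by coordinates and strand, marking any gene called by only one route.

Before drawing a gap in the figure, search your contigs with the relative's protein using tblastn, and look between the expected neighbours. If a lone tRNA occupies a gene-sized space, rerun Prokka with `--cdsrnaolap` and see whether the gene returns. If the contig stops short of that position, label the gene unresolved.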